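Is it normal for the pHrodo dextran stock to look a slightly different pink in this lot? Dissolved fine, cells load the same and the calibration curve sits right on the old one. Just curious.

Yes, that's normal. Small differences in dye labelling or concentration can change the shade, as can the pH of the solution. With the same loading and a matching calibration curve, you've already done the checks that matter, so note the lot number and carry on using it.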